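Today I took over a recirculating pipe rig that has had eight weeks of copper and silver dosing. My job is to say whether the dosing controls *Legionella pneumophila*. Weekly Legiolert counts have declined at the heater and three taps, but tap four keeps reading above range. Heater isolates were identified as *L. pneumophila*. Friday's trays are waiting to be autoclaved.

I need those trays back. Tap four could hold surviving *L. pneumophila*, or another resident bacterium that browns the wells every week. The heater isolates cannot settle that, and neither can dilution.

Under BSL-2 containment, I will run species-specific PCR on randomly picked positive wells of both sizes from every tray. Where all confirm, I will report the concentration and number tested. Elsewhere I will test the remaining positives and recalculate from confirmed wells only. Earlier weeks stay presumptive, so my verdict on dosing must rest on these trays and fresh samples.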